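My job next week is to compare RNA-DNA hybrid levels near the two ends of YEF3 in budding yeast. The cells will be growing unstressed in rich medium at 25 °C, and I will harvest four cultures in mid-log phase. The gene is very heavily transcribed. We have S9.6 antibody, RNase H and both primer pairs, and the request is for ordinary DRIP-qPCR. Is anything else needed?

DRIP detects hybrids at constitutively expressed YEF3, so the assay suits the target. The case that would make me change is HSP104 after a 15-minute heat shock, where DRIP shows no induction and a crosslinked pull-down of tagged RNase H1 does. At another induced gene I would compare the two. My cultures get no stimulus at all, and heavy transcription alone is no reason to distrust DRIP.

I will extract DNA gently from each culture and fragment it so that the two amplicons lie on separate pieces. Otherwise a hybrid at one end would bring down both. Then I will split each preparation, digest half with RNase H, save inputs and precipitate both halves with S9.6.

I need to check both primer efficiencies, since I am comparing positions. After that I can calculate percent input, confirm that digestion removes the signal, and compare the ends within each of the four cultures.

No new strain or second assay is called for. I will run DRIP-qPCR as requested.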